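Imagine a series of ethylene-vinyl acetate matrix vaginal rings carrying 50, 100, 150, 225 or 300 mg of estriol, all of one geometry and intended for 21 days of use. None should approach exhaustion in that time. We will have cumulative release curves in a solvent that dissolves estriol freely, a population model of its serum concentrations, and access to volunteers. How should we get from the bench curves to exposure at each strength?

Most people would find one bench-to-body factor and apply it to every strength. That assumes loading raises release by the same proportion in both places. For silicone progesterone rings worn about 18 days, it doesn't: solvent release roughly triples between 375 and 1500 mg while worn release stays almost level. Whether estriol in this polymer follows suit is an open question. If so, a shared factor taken from a weak ring would inflate exposure from the strong ones.

Start therefore from conservation of mass. Drug either leaves the ring or stays, so release W = loading − residue. Have a few 100 and 300 mg rings worn for 21 days and compare W(300)/W(100) with the solvent ratio. Agreement supports ordinary scaling across that interval. A worn ratio near 1, with separated solvent curves, calls for calibrating every loading against its own worn rings. An intermediate ratio calls for that too, with another loading added to the comparison.

If calibration is needed, first try the construction that works for progesterone.

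1. Describe bench release as a burst P0 plus two emptying pools: P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). A is the fast pool, and mass balance requires B = loading − P0 − A.
2. Represent slower release during wear by replacing α and β with α/(1 + γ) and β/(1 + γ).
3. One unknown needs one measurement, so solve for the γ that makes P(21 days) equal that loading's mean W. This step matters most, since it ties every curve to real delivery.
4. With four or more loadings calibrated, fit γ as a quadratic in loading, for interpolation only.
5. Drive the serum model with the slowed curves. Leave out 150 mg, refit and predict it.

Adopt the model if that prediction comes within 10% of measured average total exposure and peak concentration.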